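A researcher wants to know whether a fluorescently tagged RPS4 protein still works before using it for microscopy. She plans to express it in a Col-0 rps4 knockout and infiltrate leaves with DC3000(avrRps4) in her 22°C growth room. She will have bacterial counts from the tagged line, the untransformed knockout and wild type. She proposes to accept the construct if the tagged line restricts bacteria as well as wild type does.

Each count reflects bacterial multiplication under all the defences active in the leaf. A low count can therefore come from the tagged receptor or from something covering for it.

Question 1. Why could her plan approve a useless construct?

At 22°C, the Col-0 knockout already resists like wild type. SNC1 supplies part of this protection, and the remainder has no known explanation. A line carrying a dead protein would pass her test. At 24°C the knockout is fully susceptible while wild type resists, so there is a defect for the construct to repair. Results differ between laboratories, however, and the shift isn't established for other knockout alleles. She must confirm it in her own untransformed line.

Question 2. How should she run the assay?

She should grow and infect all three lines at 24°C, with a matching set at 22°C. Going much warmer defeats the purpose, as wild type loses resistance at 28°C. Suitable plants are four weeks old, kept under eight-hour days at 70% relative humidity and 90–140 µmol photons/m²/s, with humidity and light alike in both chambers. Each line receives avrRps4 and empty-vector bacteria at 5×10⁴ CFU/mL, and is sampled on days 0, 2 and 4. She finds protection by taking the log count with avrRps4 away from that with empty vector. A repeat in swapped chambers separates temperature from other chamber differences.

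Question 3. When can she accept the construct?

She reads the controls first. An unprotected wild type calls for cooling or troubleshooting. A knockout that is fully protected at both temperatures leaves the construct untested. If the knockout loses protection equally at both, either is usable. If it loses more at 24°C, she judges the construct there and reports both results with the accession. She should then accept the tagged protein if it restores wild-type protection at 24°C.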